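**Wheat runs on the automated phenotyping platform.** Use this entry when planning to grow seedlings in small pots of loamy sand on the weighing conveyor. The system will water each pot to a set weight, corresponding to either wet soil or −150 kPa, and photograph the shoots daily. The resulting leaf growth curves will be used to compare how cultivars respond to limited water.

Labelling these curves "water-deficit sensitivity" would assign a cause whose share is undetermined.

1. Include spare planted pots at both settings, because drying can roughly triple this soil's resistance, reaching levels that stunt watered, fertilised wheat.
2. Probe their root zones at target weight with a 2 mm, 30° cone penetrometer, because balances cannot detect hardening.
3. Match feeding and drying rates, since either can distort rankings.
4. Export resistance with matric potential. Neither identifies what limited growth, so label results "sensitivity to soil drying" unless you have separated the stresses.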